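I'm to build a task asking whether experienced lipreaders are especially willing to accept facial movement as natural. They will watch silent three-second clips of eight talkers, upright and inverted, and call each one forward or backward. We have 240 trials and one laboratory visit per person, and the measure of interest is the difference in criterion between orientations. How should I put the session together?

My clips can look wrong in two ways, and I'm asking about only the subtler one. When a glaring kind of oddness comes and goes unpredictably, people may let it answer for the kind they were told to judge. They may also lose time readjusting at every change.

Here an upright face looks normal, and "forward" is the normal answer. If I shuffle everything, I can expect more willingness to say "forward" to upright faces, and slower answers to inverted ones, probably for those two reasons. I'd be crediting lipreading experience with a criterion difference that my trial order could have produced.

So I won't interleave orientations. With blocking, those two differences should shrink or disappear, while the upright advantage in sensitivity remains. I'll run 120 upright and 120 inverted trials, using the same clips and changing orientation only at the break. Half the lipreaders will start upright and half inverted. Each block gets 60 forward and 60 backward clips in random order, and before pooling I'll check whether the orientation effect depends on which block came first.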